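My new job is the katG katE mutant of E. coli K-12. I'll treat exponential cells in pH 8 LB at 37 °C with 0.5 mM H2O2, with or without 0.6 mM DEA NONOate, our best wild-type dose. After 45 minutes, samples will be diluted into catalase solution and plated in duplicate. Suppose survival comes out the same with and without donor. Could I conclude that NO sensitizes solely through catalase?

Peroxide carried onto the plates is the obvious concern with this strain, but the catalase in the diluent disposes of it.

What bothers me more is interpreting a zero from one dose, chosen in cells that still had the deleted target. An agent that pushes an outcome in both directions gives zero whenever the pushes match. Deleting its main target could create just such a tie.

What would be pushing here? NO shuts down respiration at about 0.03 mM donor, which favours iron reduction and Fenton damage. Going up to 0.6 mM pays in wild type because it disables catalase. But that much NO also shields cells from peroxide, perhaps by binding free iron, though this is unproven. In my mutant the extra donor would buy only the shielding. Equal survival is thus quite likely even with a second pathway working, and I'd be writing off something real.

So I couldn't draw that conclusion without lowering the donor as well. I'll put 0.06 mM donor with 0.5 mM H2O2 first, within a grid of 0, 0.06, 0.15 and 0.6 mM donor by 0, 0.25, 0.5 and 0.75 mM H2O2. For each pair I'll calculate I = log10[S(both) / (S(donor) × S(H2O2))], where S is the surviving fraction. Negative values mean sensitization, and I expect them at 0.06–0.15 mM. Only if the entire grid lacks sensitization will I write that no other target is detectable.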